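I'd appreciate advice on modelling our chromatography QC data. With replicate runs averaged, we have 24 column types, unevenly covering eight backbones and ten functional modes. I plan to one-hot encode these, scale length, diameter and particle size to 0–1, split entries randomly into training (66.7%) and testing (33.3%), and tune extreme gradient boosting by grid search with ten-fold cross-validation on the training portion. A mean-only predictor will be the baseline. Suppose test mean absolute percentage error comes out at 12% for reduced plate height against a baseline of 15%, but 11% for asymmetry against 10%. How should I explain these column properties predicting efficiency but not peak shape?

The contrast rests on very few columns. Splitting 24 entries leaves 16 for training and eight for testing, and each cross-validation fold validates on only one or two. There are 21 encoded inputs, and with uneven coverage some test backbones or modes will probably be absent from training. The grid search will largely be choosing among noise.

The main question is whether the luck of the split could produce these gaps. The three-point gain for plate height amounts to 24 percentage points summed over eight columns, which one or two entries could supply. The one-point loss for asymmetry amounts to just eight. If the per-column difference between model and baseline errors has a standard deviation of roughly eight points, a plausible guess at these error levels, its mean has a standard error near three points. Both results are then within about one standard error of no improvement, and another split could readily erase or reverse the contrast. Averaging replicates makes each entry more precise but supplies no more column types.

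A physical story is tempting, with geometry governing efficiency and packing irregularities governing peak shape. However, reduced plate height already normalises for particle size, and both outcomes respond to packing and extra-column dispersion, so theory does not establish the distinction either.

The contrast should therefore not be explained yet, because these results show neither that efficiency is predictable nor that asymmetry is not. Use repeated nested cross-validation across all 24 entries, compare each model with its baseline on identical splits, and repeat the procedure with shuffled outcomes to see what chance delivers. A ridge regression on length, diameter and particle size suits this sample better than tuned boosting. Unless the plate height advantage persists and exceeds that for asymmetry, report that neither model clearly beat the mean and that more column types are needed.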